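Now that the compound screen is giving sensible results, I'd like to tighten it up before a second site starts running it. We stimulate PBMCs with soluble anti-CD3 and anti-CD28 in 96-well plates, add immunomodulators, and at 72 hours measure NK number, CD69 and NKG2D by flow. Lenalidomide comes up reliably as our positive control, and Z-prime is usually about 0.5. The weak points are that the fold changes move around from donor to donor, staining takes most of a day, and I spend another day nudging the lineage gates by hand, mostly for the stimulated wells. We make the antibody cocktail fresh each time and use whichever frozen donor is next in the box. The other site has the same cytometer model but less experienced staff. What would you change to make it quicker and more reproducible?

I'd standardise the donors and fix the lineage stain first, then lock the protocol before transferring it.

1. Bank two or three qualified donors. Screen about six for their lenalidomide response, then freeze leukopak-scale lots of the best for both sites. Fix the thaw, rest and seeding density, and reserve single lots of serum and stimulating antibodies.

2. Make the gates less dependent on CD3. They probably drift because stimulation downregulates CD3 and the stimulating antibody can block staining. NK cells can also pick up CD3 from activated T cells, so a strict CD3-negative gate, or a CD4/CD5 dump, may undercount them in stimulated wells. Add NKp46 and CD16, and gate NK cells as CD56-positive singlets expressing either, keeping CD3-dim events and excluding those as bright as the well's T cells. Pickup may differ in PBMCs with soluble antibodies, so compare strict and inclusive counts once for each banked donor, with and without lenalidomide.

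3. Batch the cocktail. Dried, single-use panels are best for less experienced staff. A refrigerated premix is cheaper, but test its shelf life against fresh, especially with tandem or polymer dyes.

4. Stain in one step. Combine Fc block, antibodies and a compatible viability dye for 20 to 30 minutes in the plate, wash twice, and use the plate loader. Add counting beads after the last wash. If you fix, check that NKG2D holds up.

5. Use one gating template. Set it on stimulated controls, apply it across the plate, and review only flagged wells. If drift persists, try automated gating with openCyto.

6. Normalise within each plate. Include at least eight wells each of stimulated vehicle and lenalidomide, and report percentage of the lenalidomide response, which should vary less than fold change. Fill edge wells with PBS and confirm hits in further donors.

7. Match the cytometers using target intensities from a shared bead lot, since identical voltages won't give identical signals.

Before going live, run the old and new methods side by side, then have both sites test the same donor and blinded compound plate on three occasions. Agree pass criteria beforehand, such as Z-prime of at least 0.4 and lenalidomide EC50 within threefold, and analyse the files centrally.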